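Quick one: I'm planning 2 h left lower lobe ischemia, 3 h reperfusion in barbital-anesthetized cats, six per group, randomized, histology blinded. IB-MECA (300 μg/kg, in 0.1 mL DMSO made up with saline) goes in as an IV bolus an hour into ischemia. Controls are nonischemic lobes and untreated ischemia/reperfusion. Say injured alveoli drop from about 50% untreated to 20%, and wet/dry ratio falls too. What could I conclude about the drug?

Your treated cats get DMSO and saline as well as IB-MECA, so the solvent deserves a look. DMSO scavenges hydroxyl radicals and can reduce reperfusion injury, but 0.1 mL is about 110 mg, or roughly 35 mg/kg in a 3 kg cat. Spread through body water, that is below 1 mM, too little to compete much with the tissue's own radical targets. Protective doses are generally hundreds of milligrams to grams per kilogram. The bolus also has an hour to distribute before reperfusion, so the lobe never sees its peak concentration. It is very unlikely to remove more than half the injury. The small saline volume is negligible, and barbital and surgical handling are shared by both ischemic groups.

The drug itself may do more than intended. IB-MECA prefers A3 receptors, but at 300 μg/kg it could also engage other adenosine receptors or alter vascular pressures, and lower filtration pressure would reduce the wet/dry ratio. That would still be a drug effect, so it limits only your claim about mechanism. Recording systemic and pulmonary pressures would help you interpret it.

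You could reasonably conclude that IB-MECA, given during ischemia, substantially reduces early lung reperfusion injury and edema in this model, with about 60% fewer injured alveoli at three hours. Giving the controls matching vehicle would be tidy, but I would not expect it to change the result. Attributing protection specifically to A3 receptors would need an antagonist group, and lasting benefit would need longer follow-up.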